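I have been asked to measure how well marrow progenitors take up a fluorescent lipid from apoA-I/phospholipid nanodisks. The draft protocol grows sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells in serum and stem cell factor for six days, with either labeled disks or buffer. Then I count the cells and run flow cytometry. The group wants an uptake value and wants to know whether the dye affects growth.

If the labeled wells grow faster, I won't know whether the dye did it. Cargo-free disks can increase total cells and absolute LSK numbers under these conditions. I might have guessed that they would slow growth, as HDL does in fat-fed mice, but there HDL may just be undoing cholesterol-driven proliferation. A flat β-catenin blot wouldn't clear them either, since the expansion can occur without stabilization.

So I need unlabeled, empty disks alongside buffer, with the same phospholipids, lipid and apoA-I doses, and feeds as the labeled ones. I'll match leftover detergent and run a six-day dose series, because evidence for this effect is limited.

For each sort, I'll record viable totals and multiply by the LSK fraction of viable cells to get LSK numbers. Empty over buffer gives the particle's effect, and labeled over empty gives the dye's. Comparisons will be paired by sort.

Extra divisions could also dilute the dye and shift the population, making good uptake look poor. I'll add a harvest after a few hours and report fluorescence per cell within each gate.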